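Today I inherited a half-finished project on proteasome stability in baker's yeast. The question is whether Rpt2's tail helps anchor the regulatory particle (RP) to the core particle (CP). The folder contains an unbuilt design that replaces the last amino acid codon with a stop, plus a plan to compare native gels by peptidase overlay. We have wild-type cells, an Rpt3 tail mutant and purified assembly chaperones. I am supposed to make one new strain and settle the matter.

The stop codon removes just one residue, and the subunit is Rpt2. That combination matters. The same edit makes Rpt3 or Rpt5 proteasomes fall apart with the chaperone Nas6, but Rpt2 shows sensitivity only with its whole three-residue HbYX motif removed. Lingering tyrosine contacts could explain this, though that is untested. As drawn, the design could make a useful tail look irrelevant.

First, I will move the stop so that all three residues go, and verify it by sequencing. This is the decisive change. The strain will be viable and will supply enough 26S.

Second, I will make extracts from it, wild type and the Rpt3 positive control, using 1 mM ATP and 5 mM magnesium chloride. ATPγS stays out of this buffer because it masks dissociation.

Third, I will add 0, 0.1 and 1 µM Nas6, since a loosened complex may stay intact if left alone. I expect less from Rpt2 than from Rpt3. If necessary I can go to 10 µM without disrupting wild type.

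Fourth, I will immunoblot native gels for RP and CP. Overlays alone could confuse poor gate opening with missing complexes. I want to see doubly capped proteasomes decrease and free RP increase against the same strain's untreated sample.

Fifth come the checks. ATPγS preincubation should protect the particles, and Rpn14 should do nothing. Hsm3 is no use as a negative control because it disrupts wild type too. For evidence in cells, I will overexpress Nas6 and score growth at high temperature. If my Rpt3 control has too little starting 26S, deleting NAS6 should restore it.

The Rpt2 expectation rests on qualitative gels and growth, so I will claim no affinity value. Sensitivity would show a weaker interface without distinguishing prying from trapping, and resistance would not prove normal docking.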